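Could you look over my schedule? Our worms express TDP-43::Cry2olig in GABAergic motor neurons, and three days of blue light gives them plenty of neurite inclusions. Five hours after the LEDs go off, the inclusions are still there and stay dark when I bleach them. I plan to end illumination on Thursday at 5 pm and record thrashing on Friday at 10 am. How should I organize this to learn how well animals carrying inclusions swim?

Bleached spots stay dark when molecules exchange slowly, which also happens in inclusions that dissolve over hours. Yours could remain immobile at six hours yet disappear around twelve, leaving mainly nuclear signal by Friday.

Shift illumination to end Friday morning, finish recording within six hours, and image siblings to confirm inclusions. Include dark-kept and illuminated Cry2olig-only controls.

Results differ between labs, so measure your strain's window. Count inclusions in separate cohorts at 0, 1, 6, 12, 16 and 24 hours, subtract unilluminated counts, and assay while nearly all remain.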